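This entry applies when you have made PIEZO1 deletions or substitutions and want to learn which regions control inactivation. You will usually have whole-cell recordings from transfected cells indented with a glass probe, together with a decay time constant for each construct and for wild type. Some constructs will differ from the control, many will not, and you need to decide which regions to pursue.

1. Test every construct by cell-attached pressure clamp, preferably as the primary assay. Cells relax under a motionless probe, so deactivation can probably conceal even a severe inactivation defect. Never discard a region on poking alone.
2. Use a high-potassium bath to zero the resting potential, and hold at −60 mV.
3. Step suction for 500 ms in 5 mmHg increments to about −80 mmHg. Give +5 mmHg for one second beforehand and allow ten seconds between steps, because recovery is slow.
4. Average the ratio of peak to final current at three near-saturating pressures, so that sensitivity shifts do not confuse the comparison. Expect about 5 for wild type and about 2 with impairment.
5. Divide the −60 mmHg peak immediately after 500 ms at −20 mmHg by the rested peak. This availability check is needed because patches also adapt.
6. Accept inactivation as normal only when both measures match wild type, since either could reveal a defect.
7. Compare your poke and pressure results and report each by stimulus, because agreement varies among laboratories.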